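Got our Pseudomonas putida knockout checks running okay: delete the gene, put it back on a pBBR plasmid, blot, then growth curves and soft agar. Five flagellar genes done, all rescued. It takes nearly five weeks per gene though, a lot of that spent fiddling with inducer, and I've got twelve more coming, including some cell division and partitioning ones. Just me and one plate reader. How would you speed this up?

I'd drop the inducer and complement from native promoters in single copy, using mini-Tn7 at the glmS site. It's stable without antibiotics and usually gives near-normal expression, which matters because excess division or partitioning protein can mimic the knockout. Include about 300 to 500 bp upstream, or fuse internal operon genes to their operon's promoter. Keep inducible pBBR for any that fail.

For parA and parB, plan from the start to restore the native locus by allelic exchange. An added copy may fail to rescue even when the blot looks normal, probably because the two proteins must be closely balanced, so tuning inducer could waste weeks.

Then work in two batches of six, building deletion and rescue constructs together. Check published transposon data first, since essential genes such as ftsZ need depletion strains, with a tightly regulated copy installed before deletion. Start those early, as they will still need titrating.

Blot only when rescue fails or your claim depends on protein level, and match the assay to the gene: 0.3% agar for flagellar mutants, and phase contrast with DAPI for division and partitioning. Optical density can miss both filamentation and a few percent anucleate cells.

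One reader is plenty. Six mutants, their complements and wild type in biological triplicate take 39 wells, so a batch fits in one overnight run without using the edges. Put empty Tn7 in the mutant and wild-type controls.

While the first batch is being cloned, try Tn7 on one flagellar mutant you've already rescued to check the system.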